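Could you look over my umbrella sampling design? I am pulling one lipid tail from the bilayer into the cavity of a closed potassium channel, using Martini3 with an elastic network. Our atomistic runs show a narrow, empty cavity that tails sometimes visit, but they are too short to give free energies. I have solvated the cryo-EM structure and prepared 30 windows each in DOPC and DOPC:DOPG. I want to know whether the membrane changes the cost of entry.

Run both sets of windows twice, wet and dry. Your Martini3 cavity may retain water that the atomistic one loses, possibly because the network prevents narrowing. That water can hinder entry and support a membrane difference that vanishes on drying.

For the dry sets, remove the cavity water and repel only water beads with V = ½k(R − r)² at distances r < R from the cavity centre. Tune R and k until just the cavity empties. Weakly restrain the backbone throughout, count water in every window, and report the membrane difference separately for each hydration state.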